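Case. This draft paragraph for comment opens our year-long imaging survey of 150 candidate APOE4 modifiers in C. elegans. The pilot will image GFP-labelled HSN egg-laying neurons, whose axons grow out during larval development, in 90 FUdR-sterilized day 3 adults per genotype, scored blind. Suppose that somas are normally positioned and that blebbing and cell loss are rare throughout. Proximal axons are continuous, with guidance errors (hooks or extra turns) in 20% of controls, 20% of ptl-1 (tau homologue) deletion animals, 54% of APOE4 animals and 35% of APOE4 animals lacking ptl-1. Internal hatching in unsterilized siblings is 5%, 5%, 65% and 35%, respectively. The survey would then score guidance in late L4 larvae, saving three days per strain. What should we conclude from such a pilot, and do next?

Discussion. Take the numbers first. APOE4 adds 34 percentage points of abnormal axons with ptl-1 present and 15 without it, while the deletion alone does nothing. With 90 animals per group, the drop from 54% to 35% is about two and a half standard errors. Internal hatching moves the same way, so partial suppression is a reasonable reading, although we cannot say that the axon shapes cause the hatching.

Could the shapes be artefacts? Larvae hatching inside the mother could distort an axon, but the imaged animals were sterilized. General neuronal collapse fits poorly with continuous axons and rare blebbing, and normal soma positions argue against faulty migration. Blind scoring deals with wishful classification.

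So it is tempting to say that the axons grow in larvae, the errors are guidance errors, and L4 scoring will find them. But look at what was actually observed, which is hooks and turns in day 3 adults. Calling them guidance errors assigns them a time of origin that nobody measured. An axon could grow correctly and later buckle or remodel as the body enlarges and the vulval muscles work. I know that worm neurons can acquire kinks and branches with age, and a tau-like microtubule protein could plausibly affect maintenance as well as outgrowth. An interaction between APOE4 and FUdR could also appear only after L4.

Does anything here settle the timing? Normal somas only vouch for the earlier migration, intact axons can still bend, and hatching is another adult readout. Both histories fit. If the bends develop in adults, an L4 survey could spend a year seeking modifiers of a difference that has not yet appeared, and finding out would take about a week.

I am reasonably confident that APOE4 alters adult HSN shape, less so that this partly requires ptl-1, and undecided about when it starts. Describe the phenotype as abnormal axon morphology, and next score the same four genotypes blind at late L4 and day 3 from one synchronized cohort. Keep the survey in adults unless both the APOE4 excess and its suppression are already present at L4.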